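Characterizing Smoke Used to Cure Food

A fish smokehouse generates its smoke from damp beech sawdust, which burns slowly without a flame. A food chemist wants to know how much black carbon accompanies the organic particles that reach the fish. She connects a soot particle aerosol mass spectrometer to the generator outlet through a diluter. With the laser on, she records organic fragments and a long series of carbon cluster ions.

For flameless smoke, end the black carbon sum at C₄⁺. Heavier clusters can supply nine tenths of the cluster signal, probably because the laser chars organic matter. Even the conventional C₁⁺–C₅⁺ sum includes the largest false contributor, C₅⁺.

Add the nitrate-equivalent signals of C₁⁺ through C₄⁺. Divide by the product of collection efficiency and a relative ionization efficiency calibrated on those ions. Express the result relative to simultaneous laser-on organic aerosol. Because few fuels have been tested, confirm this ratio against thermal-optical elemental carbon (EC) and organic carbon (OC), using EC/(1.8 × OC).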